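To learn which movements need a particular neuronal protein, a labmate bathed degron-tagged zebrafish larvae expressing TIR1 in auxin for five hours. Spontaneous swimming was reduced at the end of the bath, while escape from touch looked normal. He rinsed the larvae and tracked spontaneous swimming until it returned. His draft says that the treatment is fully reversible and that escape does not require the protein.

Neither conclusion follows, because escape was tested only once. Behaviours can persist for different lengths of time after protein loss, and rinsing does not put the protein back. Escape could have failed unobserved while spontaneous swimming improved.

He should first keep larvae on auxin and find each behaviour's onset, sampling from about 1 to 24 hours and longer if needed. Starts should be staggered so that testing ages match, since delays can change with development. An escape onset beyond five hours would explain the normal response at rinsing.

Next he should measure how long protein stays low, counting both the bath and the time afterwards. If that span exceeds the escape delay, a late defect is plausible. Both behaviours need scoring at rinsing and 24 and 48 hours later against untreated siblings. Comparing untreated tagged fish with and without TIR1 will check for leaky degradation.

The evidence for this pattern comes from one protein in worms, so he must establish his own timings. Rapid protein return would make it less likely.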